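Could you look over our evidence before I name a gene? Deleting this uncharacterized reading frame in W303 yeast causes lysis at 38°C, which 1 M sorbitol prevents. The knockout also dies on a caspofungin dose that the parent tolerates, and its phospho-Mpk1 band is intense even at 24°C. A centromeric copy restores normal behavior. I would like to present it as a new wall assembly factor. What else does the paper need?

Results like yours arise whenever a wall is overloaded, either because it is weak or because the cell pushes too hard against it. A cell that traps glycerol gains turgor and activates Mpk1 to reinforce the wall. Caspofungin blocks that reinforcement, heat adds strain, and sorbitol offsets the pressure. Your plasmid identifies the gene but leaves both explanations open, so do three experiments before naming it.

First, suspend washed log-phase cells in water at an A600 of about 0.7 and add Zymolyase 20T to 150 µg/ml. Plot A600(t)/A600(0) for knockout and parent, with enzyme-free tubes to reveal lysis caused by water alone.

Second, assay intracellular glycerol in unstressed cultures and divide by culture density. Include fps1Δ, which lacks the export channel and should read many times higher than the parent.

Third, to establish cause, remove both GPD1 and GPD2 from the knockout and repeat your three assays. Removing only one may leave the lysis intact. Homozygous diploids help because they lyse more strongly and pick up suppressors less readily.

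Fast digestion, normal glycerol and no rescue would support your proposal. Slow digestion, high glycerol and rescue would point to glycerol homeostasis. Insist that the results agree, since digestibility is not strength and a defective wall can remodel into a resistant one.

If glycerol is the cause, combine your deletion with fps1Δ and compare growth at a semi-permissive temperature, searching around 34.5°C. Overproduction should aggravate the fps1Δ defect, whereas a failure of Fps1 function should add nothing. Confirm with labeled glycerol release after hypo-osmotic shock, correcting for poorer loading in channel mutants. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite, which enters through Fps1, would also support retention. An Fps1 blot cannot decide this, because poorly active channel can be abundant.

For now, write that the knockout has constitutive wall stress, from either a wall defect or elevated turgor.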